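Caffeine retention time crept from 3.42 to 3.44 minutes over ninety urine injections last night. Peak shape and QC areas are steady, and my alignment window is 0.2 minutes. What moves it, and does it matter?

It doesn't matter here. A shift of 0.02 minutes is 1.2 seconds, or about 0.6%, and uses only a tenth of your alignment window. With steady peak shape and QC areas, that is normal performance for ninety urine injections, so go ahead and process the batch.

A few ordinary things produce a creep of this size:

- Temperature is my first guess for an overnight run. Reversed-phase retention typically rises by 1 to 2% per degree of cooling, so a cooler room can be enough, even with a column oven if the incoming solvent isn't preheated. This drift reverses as the lab warms up.
- The mobile phase may have changed slightly. Evaporation of organic solvent from a premixed bottle weakens the eluent and makes caffeine elute later. Fresh solvent resets it, and properly fitted caps limit it.
- Urine components gradually condition the column surface. This tends to follow injection count and often moves fastest at the start, which is why five to ten pooled QC injections before the samples help.

Small pH changes are unlikely to be responsible, because caffeine is essentially neutral under usual LC conditions. That also makes it a forgiving marker, so during your normal QC review, glance at an ionizable compound such as hippuric acid, plus one early and one late peak. If those also sit comfortably inside the window, the alignment needs no adjustment.

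I would only investigate if the shift kept accumulating across batches toward about 0.1 minutes, jumped suddenly, or came with rising pressure, broader peaks or drifting QC areas. In that case, make fresh mobile phase and check the oven and pressure trace first, then wash the column and change the guard if needed.

For now, note the retention time and starting pressure in the instrument log as a baseline, and run the next batch with the same method.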